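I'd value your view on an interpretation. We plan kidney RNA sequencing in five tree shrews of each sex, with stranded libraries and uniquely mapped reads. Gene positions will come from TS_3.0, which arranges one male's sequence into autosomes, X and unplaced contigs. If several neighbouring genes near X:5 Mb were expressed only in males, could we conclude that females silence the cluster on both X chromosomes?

To call a gene silenced, you must know that it is present. Your evidence for that is its placement in an assembly with no entry for one of the donor's chromosomes, and such orphaned sequence can be joined to the wrong neighbour.

Here, Y genes would pass for X genes that females never express. Indeed, DNA coverage at about 4.54–6.14 Mb on this X is male-only, so you would probably be explaining the regulation of absent genes.

Examine genomic reads from three animals per sex, each scaled to its autosomal depth, with uncovered positions retained. If females have under about 30% of male depth across the cluster, treat it as candidate Y and confirm by male-specific PCR. An intermediate value leaves Y possible. Pursue silencing only if female DNA clearly contains these genes, and take any confirmed Y genes out of your X analysis.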